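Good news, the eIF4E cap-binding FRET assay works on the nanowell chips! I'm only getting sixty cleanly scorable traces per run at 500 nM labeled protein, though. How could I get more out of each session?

Nice work! The biggest gain is usually in loading, so tally one run's wells as empty, multiply occupied, or single but unscorable, and tackle the largest loss.

- If most are empty, raise the immobilized RNA concentration in twofold steps. Random loading peaks at 37% singly occupied wells, and having about half the wells lit gets you close with fewer doubles.
- If many bleach in several steps, load less.
- If red background spoils the traces, remove free dye, spin the protein just before use and try 0.5 mg/mL BSA. Dropping to 200 to 250 nM may give more usable traces despite fewer events in each. Stuck protein raises the acceptor (A) without lowering the donor (D), so if binding gives a clear donor drop, you may rescue traces by thresholding A × (D − D0)² in each, where D0 is that molecule's unbound donor intensity. Exclude donor blinks and bleaching, and check events against both channels.
- If donors bleach early, lower the power and use fresh oxygen scavenger with about 2 mM Trolox.
- If good donors never show binding, check capping efficiency, since uncapped RNA occupies wells without contributing.

If the proportions already look healthy, you simply need more wells. Use the full camera area and, if your instrument allows, record several fresh fields per loading, ending each movie once most donors have bleached.

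Count events as well as traces, because sixty molecules with ten events each can already give a useful rate.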